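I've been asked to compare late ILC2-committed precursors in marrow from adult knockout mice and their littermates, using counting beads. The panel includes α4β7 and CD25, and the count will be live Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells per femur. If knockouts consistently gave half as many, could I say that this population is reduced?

Most people would worry about CD25-negative ILC2s posing as precursors, but the ST2 exclusion handles those.

What catches my eye is an early-stage marker in a late-stage assay. Requiring a trait that true cases can lack undercounts them, as when genome assemblers insist on end-to-end overlaps and reject correct fragments with mismatched tips. Since α4β7 drops as IL17RB rises, gating on it loses late precursors, and dimmer staining could mimic a shortage.

But that needs α4β7 to exclude something, and it appears nowhere in my counting gates. The IL18Rα requirement is appropriate, since it normally persists until after ST2 appears. I'll run the comparison unchanged and report a reproducible halving as fewer cells of the late precursor phenotype per femur.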